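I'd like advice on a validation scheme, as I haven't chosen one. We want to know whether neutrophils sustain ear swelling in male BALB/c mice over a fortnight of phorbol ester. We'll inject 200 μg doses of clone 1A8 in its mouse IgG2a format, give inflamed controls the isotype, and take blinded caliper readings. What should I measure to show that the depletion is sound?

People usually fear killing monocytes along with neutrophils, but that problem belongs to anti-Gr-1, which also recognizes Ly6C, whereas your clone is specific for Ly6G.

Think instead about giving a whole animal two weeks to respond to a treatment, and then reading an outcome to which several cell types contribute. Specific binding doesn't guarantee a specific result. Cells that the treatment never touches may become more abundant, and their work gets entered in the target's account.

Your antibody format can abolish neutrophils and also push up monocytes in the circulation and inflamed skin. The evidence is limited and the mechanism unknown, so I can't give you a size for BALB/c. Those cells might maintain swelling and make neutrophils look irrelevant, or shift it in a way that you would credit to neutrophil loss.

Build the validation to catch a monocyte gain as readily as a loss. Bleed before starting, 24 hours after each injection and just before the next, and digest ears at the end. Within live CD45+ CD11b+ cells, score neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood, since Ly6G will be masked. Score monocytes as CD115-positive in blood and Ly6C-high in skin. Compare numbers per microliter and per ear with controls. If monocytes go up, rerun with the less potent rat 1A8 and its own isotype, and establish that skin neutrophils fall while monocytes stay put before you interpret the swelling.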